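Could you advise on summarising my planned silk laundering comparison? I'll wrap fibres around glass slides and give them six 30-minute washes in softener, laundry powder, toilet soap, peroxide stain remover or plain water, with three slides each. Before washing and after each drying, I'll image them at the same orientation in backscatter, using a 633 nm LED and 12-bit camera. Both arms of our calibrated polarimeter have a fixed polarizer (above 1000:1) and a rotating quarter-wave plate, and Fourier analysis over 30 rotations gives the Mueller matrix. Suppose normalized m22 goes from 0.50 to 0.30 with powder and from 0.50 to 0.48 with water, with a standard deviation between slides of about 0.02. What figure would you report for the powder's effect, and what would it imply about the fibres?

It helps to consider what the silk goes through. In each wash it takes up water and swells, then contracts on the slide as it dries. Your water controls experience that same cycle and handling, and move by only 0.02. In powder, the fibres also spend three hours in total in a typically alkaline surfactant solution, possibly with proteases. That can strip residual sericin, roughen the surface and lift fibrils, and these changes persist after drying, when you measure them.

Could the instrument produce the difference? Leakage through polarizers better than 1000:1 is of order 0.001, and residual wave plate and camera errors after calibration are plausibly around 0.01 to 0.02. An artefact would need to be roughly ten times larger and affect only the powder slides, despite identical starting values and optics. I would dismiss that.

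Fibre orientation also affects m22, as can residual moisture, but you image wrapped fibres dry and at the same orientation, and the stable water group argues against either being important. Powder deposits could contribute some scattering, so rinse thoroughly and use microscopy if you want to distinguish deposits from erosion.

I would report a powder effect of −0.18 in normalized m22 relative to water, calculated as (0.30 − 0.50) − (0.48 − 0.50). That is 36% of the starting value. If 0.02 also describes the spread of the individual slides' changes, the standard error is about 0.016 and the 95% interval is roughly −0.23 to −0.13. Powder-washed silk preserves this component of linear polarization substantially less well, consistent with rougher, more disordered fibres that scatter light more. You can check the depolarization reading against m33 and the full matrix you already collect. The figure measures an optical change and should not be read as a percentage loss of strength.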